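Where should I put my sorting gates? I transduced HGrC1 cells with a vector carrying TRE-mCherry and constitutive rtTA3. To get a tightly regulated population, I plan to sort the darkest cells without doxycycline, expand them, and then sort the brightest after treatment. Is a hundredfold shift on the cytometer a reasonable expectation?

Best answer: Expect two bright, probably overlapping peaks. HGrC1 expresses tTA, left over from its Tet-Off immortalization. That protein turns on your TRE without doxycycline, and rtTA3 replaces it when you add the drug. Your dark gate would therefore tend to collect cells with a missing or silenced cassette.

The overlap is reasoned from the mechanism, so run a pilot before sorting. Review which regulators were introduced into the line. Transfect parental cells with a TRE reporter that has no rtTA, and look for strong fluorescence that doxycycline suppresses. Then analyze your pool with and without drug at 0, 24 and 48 hours, using untransduced cells to define background. Divide the background-subtracted treated median by the untreated one. A ratio near one in bright cells suggests they were already on. Also count parental cells under both conditions, since doxycycline may turn down their immortalizing genes.

If tTA is active, sorting is unlikely to deliver your switch. Move to cumate control, or to a tTA-free host, where ordinary Tet-On expectations apply.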